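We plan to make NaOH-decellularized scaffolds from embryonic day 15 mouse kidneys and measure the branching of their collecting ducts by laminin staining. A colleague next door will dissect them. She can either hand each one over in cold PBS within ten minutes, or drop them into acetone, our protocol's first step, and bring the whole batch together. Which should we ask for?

Most people would worry about degradation in PBS, but ten cold minutes is too short for that to be a serious concern.

More important is that one option starts dismantling the interior of an immature structure before it reaches you. When an outer layer owes its form to what it encloses, the chance to secure that form comes while the interior is sound.

In embryonic mouse pancreas, the matrix collapses when the cells are removed, probably because it can't yet support itself. Kidney needs its own test, but I would suspect the same at this age. Neighbouring branches could then be pressed together and their outlines broken, so that you would count too few. The protection used in pancreas is EDC, a crosslinker thought to be kept out of cells by their membranes. Acetone destroys that barrier, so crosslinking afterwards could tie cell contents into your scaffold.

Ask for the kidneys in PBS, and stabilize them on arrival. Transfer each to fresh 5 mM EDC in 0.1 M MES, pH 4.7, free of Tris and EDTA, and agitate for 5 minutes at room temperature. Rinse thoroughly, and only then begin the acetone and NaOH.

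With the first litter, treat one kidney of each pair and omit EDC from its partner, keeping a few native for reference. If the treatment helps, the crosslinked kidneys should show more open tubules and more continuous laminin. Confirm that nuclei and E-cadherin are gone, and settle on the lowest EDC exposure that gives both good shape and clean removal.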